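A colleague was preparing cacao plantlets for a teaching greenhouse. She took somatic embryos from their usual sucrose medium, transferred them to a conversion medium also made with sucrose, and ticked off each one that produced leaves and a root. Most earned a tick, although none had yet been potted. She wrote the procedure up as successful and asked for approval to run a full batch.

Approval should wait, because those ticks do not show whether the roots can support a plant in soil. The conversion sugar can decide that. Black pepper, for instance, roots weakly on sucrose and establishes far better after glucose, though cacao may differ. She should convert embryos on 3% sucrose and on 3% glucose, using at least three vessels apiece, and assess taproot thickness, branching and glassiness. After hardening both sets alike, she should multiply the conversion fraction by the survival fraction and scale up whichever sugar gives more established plants per embryo.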